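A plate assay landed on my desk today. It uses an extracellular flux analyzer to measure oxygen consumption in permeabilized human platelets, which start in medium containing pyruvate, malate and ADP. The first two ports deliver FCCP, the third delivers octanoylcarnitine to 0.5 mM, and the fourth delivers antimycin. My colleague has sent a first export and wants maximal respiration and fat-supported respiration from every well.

I would naturally read the maximum after port three, when the most fuel is present. But octanoylcarnitine at this concentration can depress uncoupled platelet respiration on NADH-linked substrates, and I have no reason to think a plate protects against that. From the export, I can use the best FCCP plateau before port three, minus the antimycin rate. The late step cannot give fatty acid oxidation capacity.

The next plate needs two sets of wells. Capacity wells get pyruvate, malate, glutamate, succinate and ADP, then titrated FCCP and antimycin, with no octanoylcarnitine. Fat oxidation wells stay coupled and start with ADP and 0.1 mM malate. They receive octanoylcarnitine and then cytochrome c, and their result is the final rate minus the low-malate rate.

Evidence for the inhibition is sparse, so I will check its size on our instrument. In spare uncoupled wells, I will inject octanoylcarnitine or vehicle and compare 1 − (rate after/rate before), using antimycin-corrected readings from the cycles on either side of the injection.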